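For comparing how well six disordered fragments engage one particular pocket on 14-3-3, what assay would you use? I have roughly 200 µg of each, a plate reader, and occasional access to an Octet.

I'd use competition fluorescence polarization with a fluorescein-labelled peptide known to bind that pocket. Displacement reports on that site, and your fragments stay unlabelled.

- Titrate 14-3-3 against 10 to 20 nM probe in HEPES-saline with 0.01% Tween-20, then choose a concentration giving 50 to 70% binding.
- Run twelve threefold dilutions from about 50 µM, in duplicate 20 µL wells of a black 384-well plate. A 10 kDa fragment needs roughly 30 µg.
- Include probe alone and unlabelled peptide as controls, and convert IC50 values to Ki.

If you mean the main groove, the fragments will usually need phosphorylating, and R18 is a good control competitor. If your reader lacks polarizers, run the competition on the Octet with immobilized biotinylated peptide.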